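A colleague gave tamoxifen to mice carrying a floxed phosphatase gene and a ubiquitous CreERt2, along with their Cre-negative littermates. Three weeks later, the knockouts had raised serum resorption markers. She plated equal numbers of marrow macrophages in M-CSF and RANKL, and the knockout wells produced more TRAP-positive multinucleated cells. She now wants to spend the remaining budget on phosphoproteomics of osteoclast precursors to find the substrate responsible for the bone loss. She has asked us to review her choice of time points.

The time points should wait, because we do not yet know that the phosphatase acts in these cells. Her macrophages lack the gene, but they also come from precursors that spent three weeks in a mutant animal. Altered stroma, hormones or cytokines could have primed them or changed their proportions. That history can survive equal plating and defined medium, and it could explain the whole increase. She might find many altered phosphosites while the relevant substrate sits in another cell type.

I recommend that she first remove the gene after isolation.

1. Grow macrophages from floxed CreERt2 mice and Cre-negative littermates that have never had tamoxifen.
2. Divide each preparation between vehicle and 4-hydroxytamoxifen before adding RANKL. Begin with 300 nM for 72 hours, adjusting for deletion and viability.
3. Verify loss of the phosphatase by immunoblot or genomic qPCR, since a Cre reporter can overstate it.
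4. Differentiate at standard and submaximal RANKL, with M-CSF alone as the negative control. Measure TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption.
5. Calculate treated minus vehicle for each mouse, then subtract the Cre-negative mean from the Cre-positive mean. Compare the confidence interval with the increase in her original cultures.

If the increase reappears, precursors are a reasonable material for phosphoproteomics, and she should use cells deleted in culture. If deletion is efficient and the interval sits near zero and excludes the original effect, action in other cells is more likely. The money would then be better spent locating those cells with lineage-restricted Cre lines. These can also reveal roles that the dish misses, such as those in earlier progenitors. A wide interval settles nothing and calls for more preparations.

For now, she can report that knockout marrow has greater osteoclast-forming capacity, but she should not cite that as support for a cell-intrinsic role.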